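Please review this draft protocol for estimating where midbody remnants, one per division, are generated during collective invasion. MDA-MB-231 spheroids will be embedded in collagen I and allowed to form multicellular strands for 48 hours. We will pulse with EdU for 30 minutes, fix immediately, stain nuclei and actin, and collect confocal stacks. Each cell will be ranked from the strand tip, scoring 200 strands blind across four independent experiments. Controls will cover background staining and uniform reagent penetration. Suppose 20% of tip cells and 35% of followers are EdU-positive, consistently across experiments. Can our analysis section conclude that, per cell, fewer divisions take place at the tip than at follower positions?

Let's start with what the pulse marks, which is cells replicating DNA during those 30 minutes. EdU can damage DNA and delay the cycle, but immediate fixation leaves little time for that to matter. Copper click chemistry can impair phalloidin staining, but we would see that in the images and can still rank nuclei. Our controls address background and penetration, and blind scoring across four experiments makes it reasonable to accept 20% versus 35% as real.

Now we need to get from labeling to divisions. In a steady population, the labeled fraction is roughly the rate of entry into S phase multiplied by its duration. If S phase lasted eight hours at the tip and fourteen behind it, both positions would give 0.025 entries per cell per hour. Those durations are only illustrative, but nothing in our design measures them, and tip and follower cells experience different confinement and mechanical loads.

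Even with equal durations, we have a problem of location. A labeled cell must finish S phase and G2 before dividing, several hours or more later, and abscission comes later still. MDA-MB-231 cells in collagen strands can exchange leader and follower positions on a comparable timescale. A cell could therefore replicate as a follower, move forward and divide at the tip. If cells tended to lead during G2, which some labs find and others do not, the tip would be depleted of EdU while hosting as many divisions as any other position, or more. Fixation freezes each cell before we learn where it divides, and scoring more strands would reproduce the same ambiguity.

So we can report that tip cells are less often in S phase, but claiming fewer divisions there risks getting even the direction wrong. To locate remnant production, we should image the strands live with nuclear and midbody markers, record position at cytokinesis and abscission, and divide the events by the cell-hours observed at each rank.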